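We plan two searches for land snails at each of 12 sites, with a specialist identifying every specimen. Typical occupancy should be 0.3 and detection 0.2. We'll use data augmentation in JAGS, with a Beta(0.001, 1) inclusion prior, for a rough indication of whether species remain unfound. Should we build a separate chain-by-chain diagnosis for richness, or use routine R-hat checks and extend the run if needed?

Misidentification is the common objection to snail lists, but your specialist answers that.

A total built from on-off indicators does give me pause, since it mixes only as fast as they flip. With your software and prior, they can nearly freeze when almost no species were missed, sending R-hat past 1.5 or to infinity. The suspected reason is that flipping requires a species to be absent from every site, which many well-occupied sites make improbable.

Your typical snail, however, is missed with probability [1 − 0.3(1 − 0.8²)]^12, about a quarter. That is a sparse survey, the kind in which indicators tend to mix well.

Use the routine checks, extending the run if needed. Expect a wide and possibly inflated estimate even after convergence, and read it just as you intend, as a sign that species may remain unfound.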